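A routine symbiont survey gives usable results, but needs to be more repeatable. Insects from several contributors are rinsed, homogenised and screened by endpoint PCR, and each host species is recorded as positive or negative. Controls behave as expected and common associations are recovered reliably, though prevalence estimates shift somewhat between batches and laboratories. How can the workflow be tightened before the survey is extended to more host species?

Start by sending every laboratory the same blinded panel of homogenates, including weak positives, since infections near the detection limit are the likeliest to shift. If the laboratories agree, look to sampling and storage.

1. Standardise preservation (cold 95% ethanol), rinsing, extraction, DNA input, polymerase, cycling and band scoring.
2. Include a positive control near the detection limit in every run, and count negatives only when a host gene amplifies.
3. Spread species and contributors across batches, retesting 10% blind and resolving faint bands by qPCR.
4. Record individual results with site, sex and life stage, and report prevalence with confidence intervals. About 30 insects give a 95% chance of detecting a symbiont at 10% prevalence.

As you add hosts, sequence the first positives from each to confirm the target.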